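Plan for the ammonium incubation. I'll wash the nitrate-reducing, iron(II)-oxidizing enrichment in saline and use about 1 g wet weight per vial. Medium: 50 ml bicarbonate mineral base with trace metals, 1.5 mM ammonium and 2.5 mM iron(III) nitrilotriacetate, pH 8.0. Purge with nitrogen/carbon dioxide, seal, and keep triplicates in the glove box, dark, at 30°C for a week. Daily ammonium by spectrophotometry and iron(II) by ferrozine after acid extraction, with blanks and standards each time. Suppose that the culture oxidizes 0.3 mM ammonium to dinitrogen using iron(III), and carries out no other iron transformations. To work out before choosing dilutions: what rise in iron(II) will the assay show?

Oxidizing ammonium to dinitrogen releases three electrons per nitrogen, and each reduces one iron(III). Oxidizing 0.3 mM ammonium therefore yields 0.9 mM iron(II), or 45 µmol per vial. This consumes 36% of the added iron(III) and 20% of the ammonium, so neither runs out.

Chemical reduction could add to the signal, but even a 10% error would require about 0.09 mM. Ammonium is effectively inert towards iron(III) under these conditions, and trace metals are too dilute to supply that much. Iron(III) nitrilotriacetate can be photoreduced, but the incubation is dark, so little is expected provided that extracts are also shaded and read promptly.

At pH 8 in bicarbonate, some iron(II) may precipitate as carbonate or bind to biomass. Acid extraction of well-mixed, unfiltered suspension recovers these forms, while any iron(II) carried in with the inoculum is subtracted at day zero.

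The assay should show a rise of about 0.9 mM iron(II). With a ferrozine absorptivity near 28,000 per molar per centimetre, a 50-fold overall dilution, including acid and reagent, gives 18 µM and an absorbance increase of about 0.5 in a 1 cm cuvette.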